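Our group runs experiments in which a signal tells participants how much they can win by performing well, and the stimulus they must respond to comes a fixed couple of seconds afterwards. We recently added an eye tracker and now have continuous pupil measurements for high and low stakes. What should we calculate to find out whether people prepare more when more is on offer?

A quick comparison of mean sizes, corrected to a pre-cue baseline, could wrongly suggest that stakes make no difference. Preparation appears to come late, and the slow pupil has hardly enlarged by stimulus onset.

Instead, fit a least-squares line to cleaned pupil size against time, from roughly 700 ms before the stimulus to 300 ms after it, or 200 ms after if a light reflex is possible. Do this per person and condition, then compare slopes. Faster widening suggests greater preparation. Evidence for these exact boundaries is thin, so confirm that neighbouring windows agree.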